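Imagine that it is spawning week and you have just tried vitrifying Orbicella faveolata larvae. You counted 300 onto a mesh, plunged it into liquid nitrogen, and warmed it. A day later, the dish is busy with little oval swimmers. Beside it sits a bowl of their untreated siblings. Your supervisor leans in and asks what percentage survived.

Compare volumes between the two groups before you answer. Vitrified larvae can apparently split into pieces that pass for normal larvae, so three swimmers might be one animal. Count only those with normal outlines and forward motion, then photograph about 100 at random from each group. Volume is (4/3)πb²c, with b half the length and c half the width. Measure it, because losing two thirds of the volume shortens a body by only about 30%. Few species have been examined, so check yours. If the median has dropped sharply, swimmers divided by 300 tells you only the most that could have survived whole.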